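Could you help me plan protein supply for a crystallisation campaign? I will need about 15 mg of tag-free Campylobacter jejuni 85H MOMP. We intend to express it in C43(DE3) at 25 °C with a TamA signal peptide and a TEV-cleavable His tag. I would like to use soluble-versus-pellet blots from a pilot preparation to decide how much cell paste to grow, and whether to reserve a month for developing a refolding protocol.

A solubility blot reflects how the membranes were treated as well as how the protein folded. Following the customary sarkosyl wash, MOMP expressed in E. coli remains in the pellet with octyl-POE, LDAO or SB3-14. Extraction from untreated total membranes works much better. A pilot that included sarkosyl could therefore commit you to a month of needless refolding.

Run the pilot on total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% Elugent, overnight at 4 °C. Centrifuge for an hour at 100,000 × g and blot matching proportions of both fractions. Although 1% SB3-14 also extracts MOMP, it may inactivate TEV, whereas Elugent allows cleavage and gives folded trimers.

Dilute the extract fourfold, purify on nickel, cleave, and collect the flow-through from a second nickel pass. Finish with gel filtration into 0.45% C8E4.

Expect roughly 10 mg per 50 g of cells, so 15 mg calls for about 75 g. Grow 100 g to leave a margin, and give the spare month to crystallisation.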